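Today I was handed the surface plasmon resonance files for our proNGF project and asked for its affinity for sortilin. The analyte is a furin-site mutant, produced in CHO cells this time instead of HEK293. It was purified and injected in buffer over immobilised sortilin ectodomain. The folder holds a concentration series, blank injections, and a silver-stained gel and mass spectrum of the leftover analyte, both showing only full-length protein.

First I need to decide whether I can call the binding species precursor. A change of host can matter, since different cells may cut a mutant at different places. GDF15 R193A resists processing in SW480 yet gives mature-sized protein in Caco-2, with a second motif at residues 209–212 as an unproven explanation. If I had only a construct name and some uncharacterised medium, I would look for backup motifs throughout the precursor and blot what that host secreted.

Here, though, the material left after the injections is full length by both gel and mass. The measurement used purified proteins in buffer, so there were no cells to process it afterwards. I have no reason to hunt for another cleavage site.

I will do the normal analysis. I will subtract the reference channel and blanks, fit the concentration series globally, and inspect the residuals. If a one-to-one model describes the curves, I will divide the dissociation rate constant by the association rate constant and report that as the KD of this proNGF variant.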